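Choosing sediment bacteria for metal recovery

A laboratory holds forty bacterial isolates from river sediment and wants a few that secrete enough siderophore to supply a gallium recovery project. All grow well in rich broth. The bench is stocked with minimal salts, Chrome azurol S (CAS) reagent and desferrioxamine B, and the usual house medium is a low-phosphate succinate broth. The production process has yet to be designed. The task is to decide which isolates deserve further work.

Grow every isolate on at least two carbon sources before judging it. A strain that produces abundantly on glucose can make almost nothing on succinate, and another can do the reverse. The house medium alone could therefore hide the best candidate. Its low phosphate reduces interference with CAS, but can also cost some strains more than half their yield.

1. Wash rich-medium precultures three times in saline and transfer them to M9-type medium without added iron.
2. Set up separate, parallel cultures on 20 mM glucose and on succinate (30 mM supplies equal carbon). Where feasible, include a third substrate, such as 5 mM benzoate.
3. For several isolates, compare full phosphate, about 70 mM, with one-tenth strength. Record biomass and final pH, since phosphate also buffers. Keep full strength if it yields more.
4. Sample on days 3, 5 and 9, because production may start late or peak and decline.
5. Dilute full-phosphate supernatants and their medium blanks fivefold in water, or further to reach the linear range. Prepare desferrioxamine B standards in equally diluted medium, and check that this medium reads like water with the reagent. Use low phosphate if dilution makes weak producers undetectable.
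6. Add CAS reagent and read at 630 nm once stable. Calculate (blank − sample)/blank, convert with the standard curve, and multiply by the dilution factor.
7. Rank isolates by their best titer across conditions. These values are semiquantitative, so count close ones as ties.
8. Test on CAS agar too. A halo with a negative liquid result, or poor growth in liquid, calls for another medium before rejection.

For finalists, try 0.2–1% iron-free casamino acids, which may raise yield, and confirm gallium binding directly. Evidence on substrate preferences covers few strains and establishes no universal recipe, so let your own parallel cultures decide.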